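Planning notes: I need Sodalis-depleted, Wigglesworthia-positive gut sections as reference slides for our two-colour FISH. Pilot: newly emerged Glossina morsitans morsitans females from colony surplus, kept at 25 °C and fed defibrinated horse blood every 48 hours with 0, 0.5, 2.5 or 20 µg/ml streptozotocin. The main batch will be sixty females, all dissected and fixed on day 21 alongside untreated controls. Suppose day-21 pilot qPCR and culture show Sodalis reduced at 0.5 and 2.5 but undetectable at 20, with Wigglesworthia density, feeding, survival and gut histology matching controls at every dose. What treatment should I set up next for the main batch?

For a reference slide I need the Sodalis channel to be empty while Wigglesworthia stays visible in normal tissue. The two lower doses leave Sodalis behind, so the question is whether anything makes the apparently clean result at 20 µg/ml misleading.

FISH detects ribosomal RNA, so could killed bacteria remain in the gut and still light up? Culture would miss them, but qPCR would probably pick up their DNA, which generally outlasts RNA. With both negative after three weeks of feeding and digestion, there is little room for enough intact cells to populate a section. A few survivors might shelter in haemolymph or other tissues and recolonise later, but I am fixing on the same day I assayed, and I need neither lasting clearance nor symbiont-free offspring.

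Streptozotocin also breaks down in solution, so the flies may swallow less than the nominal dose. Whatever was lost in warm horse blood was already lost in the pilot, however, and the remainder worked. Preparing and offering meals the same way should reproduce that exposure, and sixty females is hardly a scale that changes the handling. A higher dose would take me beyond the tested range with no visible depletion left to gain.

Then there is the possibility that Wigglesworthia keeps its DNA but loses enough ribosomes to stain poorly. Its unchanged density after three weeks, together with normal gut histology, gives me no reason to suspect that. Selectivity also makes sense, because the drug enters through N-acetylglucosamine uptake, on which Sodalis relies heavily, while Wigglesworthia sits inside bacteriocytes. The untreated flies already planned will show relative brightness anyway.

I will set up the sixty newly emerged females on 20 µg/ml streptozotocin in defibrinated horse blood every 48 hours at 25 °C, exactly as piloted, and fix them on day 21 with their controls. This is very likely to give the slides I need.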